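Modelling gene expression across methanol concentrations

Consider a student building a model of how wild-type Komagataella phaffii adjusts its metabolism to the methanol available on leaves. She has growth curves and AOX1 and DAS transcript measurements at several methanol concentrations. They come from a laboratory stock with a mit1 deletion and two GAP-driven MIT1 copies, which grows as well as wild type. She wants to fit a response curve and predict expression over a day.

The decisive detail is that all the Mit1 in this stock comes from the GAP promoter. Methanol induction of MIT1 is part of the very response being modelled. One GAP-driven copy undersupplies the activator, weakening target expression and slowing growth. A second can conceal the growth defect, yet it does not bring back normal regulation by concentration. A curve fitted to these data would describe only the engineered stock.

The model must therefore be fitted to cells with native-promoter MIT1. The following procedure supplies those data and shows what the stock remains useful for.

1. Complement the deletion under the native promoter as the reference. Set beside it verified strains with one, two and optionally three GAP-driven copies.
2. Collect RNA on glucose and at one, two, three and four hours on methanol, since an early advantage may reverse. Determine MIT1, AOX1, DAS and FLD1 relative to ACT1, calibrating every strain to the reference on glucose.
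3. Expose each strain to 0, 0.01, 0.1 and 1% methanol for two to three hours and measure again. Under native control, AOX1 and DAS peak around 0.1%, so the fitted function must allow a decline at higher concentrations.
4. Continue growth measurements for several days, scheduling later samples from a preliminary run.
5. Determine formaldehyde in parallel. Incubate supernatant with an equal volume of Nash reagent at 30°C for 30 minutes, and compare absorbance at 410 nm with 0.04–0.2 mM standards, diluting into range. Transient accumulation is expected, while persistence points to imbalance.
6. For work requiring only growth, retain the smallest dosage that equals the reference in growth and clearance, checking higher dosages for adverse effects. For the leaf model, use the reference data.

Few strains have been characterized, and only in batch culture, so the size of the distortion should be judged from step 3.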